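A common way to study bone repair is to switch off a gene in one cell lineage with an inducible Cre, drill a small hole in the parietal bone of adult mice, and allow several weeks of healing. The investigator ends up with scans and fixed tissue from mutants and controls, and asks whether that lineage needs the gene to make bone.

New bone is the sum of outer, edge and dural growth, so its fractional loss equals Σ(site's share × site's fractional loss). Dural growth contributes around three fifths. If the driver spares it, as SMA-CreERT2 largely does, halving the remainder removes just 0.4 × 0.5 = 20%. Old bone shrinks the microCT difference again.

To avoid this dilution, map recombination with an injured reporter, trace the three areas separately in central sections, and average each per mouse. Make the genotype comparison at labeled sites your primary test.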